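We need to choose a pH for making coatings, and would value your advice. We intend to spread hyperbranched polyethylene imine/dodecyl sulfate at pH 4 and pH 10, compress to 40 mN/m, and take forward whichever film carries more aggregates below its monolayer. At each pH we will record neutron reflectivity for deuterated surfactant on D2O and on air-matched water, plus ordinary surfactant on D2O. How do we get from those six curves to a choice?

Your ranking depends on how you combine the three isotopic contrasts. In these films at 40 mN/m, at both pH values, deuterated surfactant on D2O resolves no structures below the monolayer, whereas the other two contrasts jointly fit about 40% coverage of polymer-wrapped surfactant patches. Forcing one structure on all three puts patches into a curve that does not support them and could distort your comparison. Deuteration might alter the film, or that contrast might miss patches because the surfactant nearly matches D2O.

Treat each pH as follows.

1. Share the layer thicknesses and monolayer parameters, including bound polymer, across contrasts. Require equal moles of surfactant chains and headgroups.

2. Fit a common coverage, then release it for each contrast in turn, with zero permitted. Keep the common value if it fits about as well.

3. If one release clearly helps, retry the common fit with other plausible polymer profiles and proton exchange fractions, which set how much of the polymer's exchangeable hydrogen becomes deuterium. If that cures the misfit, keep sharing. Do this carefully, since added freedom can disguise a faulty model.

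4. If deuterated surfactant on D2O still disagrees, tie the volume fractions of the patches and the polymer beneath them across the other two contrasts. Let both fall to zero for the disagreeing curve, which then no longer constrains the patches. Report a zero as "no structures resolved."

5. Before attributing this to isotopes, measure repeat films of each composition at 40 mN/m by ellipsometry, an optical gauge of surface material. Subtract each bare liquid's signal and average over time. A repeatable shift matching the fitted change supports a real difference, equal signals point to the model or contrast sensitivity, and scatter as large as the expected shift is inconclusive.

Compare the two pH values using coverages supported by the same contrasts. If their uncertainties overlap substantially, choose the pH that is easier to work with.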